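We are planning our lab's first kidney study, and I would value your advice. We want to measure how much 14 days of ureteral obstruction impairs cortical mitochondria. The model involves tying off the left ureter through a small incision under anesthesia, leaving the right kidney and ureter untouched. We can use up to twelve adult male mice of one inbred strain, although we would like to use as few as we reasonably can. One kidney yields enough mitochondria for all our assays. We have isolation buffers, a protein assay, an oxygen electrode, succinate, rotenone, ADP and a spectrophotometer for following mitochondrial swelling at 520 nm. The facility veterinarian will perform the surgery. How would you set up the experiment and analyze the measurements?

The tempting design uses each mouse's right kidney as its control, since pairing saves animals and removes variation between them. It works when treating one side leaves the other unchanged. Here, however, the right kidney takes over the work of both. Compensatory growth and increased filtration are known features of this model, and the extra sodium reabsorption is powered largely by cortical mitochondria. By day 14, their function could have shifted in either direction, so a left-right difference would mix injury with adaptation. Because you want the size of the impairment, that risk matters. Pairing also offers less benefit in inbred mice of one sex.

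Could the assays mislead you too? Succinate with rotenone bypasses complex I, but that only limits your claim to respiration through complex II. Low yield should be manageable, given that one kidney suffices. Purity is harder to dismiss, because an inflamed, fibrotic cortex may put more nonmitochondrial protein into the pellet, lowering respiration per milligram. A ratio of rates from the same preparation largely cancels that dilution.

I would therefore randomize ten mice, five to obstruction and five to sham surgery, and compare left cortex with left cortex. Process both groups together on each isolation day, with coded samples. Measure oxygen consumption with succinate and rotenone during ADP stimulation and after the ADP is used up. Make their ratio, the respiratory control ratio, your primary outcome, and report both rates per milligram alongside it. Express swelling as the fractional fall in absorbance at 520 nm over a fixed time, at equal protein concentration.

Average technical repeats to one value per mouse, use Welch's t test, and report each difference with its confidence interval and as a percentage of the sham mean. Five per group gives a good chance of detecting a difference of about two standard deviations, which I think likely after such severe injury, although your variability is still unknown. I am confident that the five sham mice are worth using, so make them your baseline.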